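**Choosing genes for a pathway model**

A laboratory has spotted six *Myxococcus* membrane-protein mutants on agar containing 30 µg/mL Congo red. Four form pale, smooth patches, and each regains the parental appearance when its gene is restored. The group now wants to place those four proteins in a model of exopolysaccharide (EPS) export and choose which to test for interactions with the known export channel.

The candidate list needs checking first. This much Congo red can inhibit envelope mutants, and complementation also reverses that sensitivity, so the model could include proteins unrelated to EPS.

Plate serial dilutions of each mutant and the parent with and without dye. Compare their plating efficiencies, calculated as viable count with dye divided by count without. Separately stain with calcofluor white and trypan blue under conditions allowing comparable growth. Prioritize mutants that stain weakly with both, even if they are also sensitive. Sensitivity with normal staining gives no grounds for assigning an export role.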